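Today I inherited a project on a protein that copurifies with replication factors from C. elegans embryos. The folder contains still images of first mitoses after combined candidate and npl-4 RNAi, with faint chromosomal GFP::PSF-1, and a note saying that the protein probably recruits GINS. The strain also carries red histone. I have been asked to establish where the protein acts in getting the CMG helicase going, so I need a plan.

The natural first move would be to collect more mitotic images. But I would get the same faint chromosomes by depleting SLD-2, which allows GINS recruitment and is needed for activation. More replicates cannot separate those explanations.

What I really need is an earlier view. Replication begins while chromosomes are still compact from meiosis, and unwinding loosens them. Either failure should prolong that state, letting me see whether GINS has arrived.

I will drop npl-4 RNAi and prepare four groups: candidate RNAi, untreated, dnsn-1 RNAi for defective assembly, and mcm-10 deletion for slow activation. Each movie must follow the female pronucleus, by the polar body, from the end of meiosis II. Embryos already in pronuclear migration are no use.

I will measure time to decondensation and chromosomal PSF-1 relative to nucleoplasm, letting the controls define my cutoffs. Slow decondensation with bare chromosomes means failed assembly, once I have verified licensing and nuclear GINS. That would leave a second role in activation untested. Slow decondensation with retained PSF-1 suggests failed activation, and I would then look for CDC-45.

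For an activator, I expect weaker early EdU labeling, although that fits either defect. A strong block should also keep TIM-1 from accumulating and leave RPA foci scarce, with rnr-1 RNAi as my positive control for foci. I will ask whether the candidate's own binding requires CDC-45 or GINS, delaying activation if binding is too fleeting to see. Known activators need CMG, whereas DNSN-1 binds without CDC-45.

A blank result will not clear the candidate. I would tag its gene with GFP, apply GFP RNAi, confirm that fluorescence disappears, and use mCherry reporters, checking that CDC-45 tolerates the tag. Removing mcm-10 could expose redundancy as a longer delay with CMG present. I should also keep filming through the AB division, since segregation may fail only there.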